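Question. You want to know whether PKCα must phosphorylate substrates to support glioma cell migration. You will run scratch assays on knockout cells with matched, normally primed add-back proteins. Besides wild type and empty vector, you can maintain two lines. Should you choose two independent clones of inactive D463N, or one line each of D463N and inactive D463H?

Model answer. The first design trusts one substitution to change one property. Residues often have several jobs, so even conservative replacements can mislead. In a bacterial kinase, phenylalanine meant to imitate unphosphorylated tyrosine can imitate the phosphorylated form, probably by breaking a subunit contact. Both D463N clones would share any such hidden defect, making catalysis seem more necessary than it is.

Choose the two alleles. Although primed, D463N binds ATP over 1,000-fold more weakly than wild type and can lose non-catalytic behaviour that D463H keeps or exaggerates. Reports differ between laboratories, so titrate ATP binding and compare activation-induced turnover yourself. Failure of both supports a catalytic requirement if one is regulated normally. Rescue by either argues against it, but check D463H at endogenous levels for overshoot, which could signal a bypass.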